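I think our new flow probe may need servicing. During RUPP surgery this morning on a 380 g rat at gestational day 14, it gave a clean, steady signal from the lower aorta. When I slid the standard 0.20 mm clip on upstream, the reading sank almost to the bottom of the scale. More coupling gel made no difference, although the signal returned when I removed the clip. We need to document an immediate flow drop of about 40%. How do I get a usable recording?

Readings like this arise because the standard clip leaves very little channel for blood. Even 0.23 mm lets only around 15% of aortic flow through at first, and yours is tighter. Recovery on removal fits a working probe. The model's reputed 40% does not apply to aortic flow at placement, and milder deficits in tissues days afterward probably reflect compensation.

Change the clip before sending anything for repair. Form one on a 0.43 mm spacer, with 0.38 and 0.48 mm versions in reserve, since the recommended size has only older calibration work behind it.

In your next pilot dams, keep the probe distal to the clip and above the iliac bifurcation. Take a ten-minute baseline and a five-minute clipped recording at the same anesthetic depth. Compute 100 × (1 − clipped flow / baseline flow) for each rat, aiming for 35–40%. Go wider for too large a drop and narrower for too small a one, in fine increments, as the response is nonlinear.

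Afterward, check hindlimb movement, live fetuses and blood pressure. The gentler clip may not give conventional RUPP hypertension.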